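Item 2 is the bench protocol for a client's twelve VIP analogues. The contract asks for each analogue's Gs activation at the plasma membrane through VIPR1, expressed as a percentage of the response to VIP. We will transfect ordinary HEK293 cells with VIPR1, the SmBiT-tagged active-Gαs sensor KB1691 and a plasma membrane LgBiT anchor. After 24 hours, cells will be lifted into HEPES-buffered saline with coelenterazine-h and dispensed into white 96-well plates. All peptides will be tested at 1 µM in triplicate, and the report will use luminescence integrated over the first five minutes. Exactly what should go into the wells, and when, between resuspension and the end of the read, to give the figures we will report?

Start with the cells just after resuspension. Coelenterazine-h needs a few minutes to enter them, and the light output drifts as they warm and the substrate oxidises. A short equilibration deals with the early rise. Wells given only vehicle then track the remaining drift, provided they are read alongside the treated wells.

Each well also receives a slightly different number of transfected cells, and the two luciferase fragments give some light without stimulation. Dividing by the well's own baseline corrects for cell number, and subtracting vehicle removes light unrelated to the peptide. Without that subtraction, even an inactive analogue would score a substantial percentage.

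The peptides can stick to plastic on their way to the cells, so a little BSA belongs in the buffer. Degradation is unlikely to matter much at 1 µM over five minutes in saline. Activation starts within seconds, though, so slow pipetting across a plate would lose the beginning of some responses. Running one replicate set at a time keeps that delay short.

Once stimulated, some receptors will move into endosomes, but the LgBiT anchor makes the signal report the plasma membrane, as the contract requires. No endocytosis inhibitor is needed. These steps establish that the light is caused by peptide and comes from the surface, but not that it is all due to Gs. Could another pathway contribute? Overexpressed VIPR1 at a high agonist dose can engage Gq/11 too, and none of the corrections so far would separate the two.

Whether the sensor notices that activity is something no argument from its design could settle. The experimental data on KB1691, though sparse, suggest that it does, giving a quick, short-lived Gq/11-dependent response on top of the Gs signal. The first five minutes are therefore at particular risk, and the added share need not be equal across analogues. Blocking Gq/11 removes it.

Resuspend in HEPES-buffered saline with 0.1% BSA, 5 µM coelenterazine-h and the Gq/11 inhibitor YM-254890 at 1 µM. Dispense 90 µL and incubate for 30 minutes at 37°C, without washing afterwards. For each replicate set, record a five-minute baseline, add 10 µL of 10 µM analogue, VIP or vehicle, and read for five minutes. Report baseline-normalised, vehicle-subtracted integrals relative to inhibited VIP. Include uninhibited VIP wells to see how much was removed.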